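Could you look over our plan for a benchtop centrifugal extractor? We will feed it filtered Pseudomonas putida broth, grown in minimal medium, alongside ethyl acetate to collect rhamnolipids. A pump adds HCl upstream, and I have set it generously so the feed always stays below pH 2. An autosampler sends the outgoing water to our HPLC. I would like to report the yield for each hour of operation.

Control the feed at pH 3, and sample the solvent outlet too. Excess acid, like insufficient acid, promotes material at the liquid boundary that appears to retain rhamnolipid. Your outgoing water could be nearly empty while much of the product stays in the machine. Calculate hourly recovery as solvent concentration times collected solvent volume, divided by feed concentration times feed volume. Measure that solvent volume, because some ethyl acetate dissolves in water. The optimum is only roughly known, so try neighboring pH settings and keep the one combining minimal buildup with maximal recovery.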